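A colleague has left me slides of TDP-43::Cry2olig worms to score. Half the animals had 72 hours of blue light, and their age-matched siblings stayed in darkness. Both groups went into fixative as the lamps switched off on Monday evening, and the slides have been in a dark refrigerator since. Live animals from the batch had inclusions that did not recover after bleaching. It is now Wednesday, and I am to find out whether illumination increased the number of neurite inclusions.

Inclusions that look immobile after bleaching can still disappear from living neurons once the light is off. With this fusion in worms, they may last through six hours and dissolve at about twelve, with the signal eventually becoming mostly nuclear. That matters whenever live animals spend a night in darkness before being examined.

These animals were fixed at lights-off, however. Fixation stopped cellular turnover and held the protein in place, so the slides record Monday evening. Their two days in the refrigerator are not recovery time, and I need no lifetime curve to answer this question.

I will score them in the ordinary way. I will mask the labels, use identical microscope settings and count inclusions along 20 micrometers of neurite from each cell body. After averaging within each worm, I will report the illuminated-minus-dark difference with a confidence interval, describing it as the burden at the end of illumination.

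Labs have had mixed results on persistence, so anyone planning delayed live assays should check it in this strain. Today I can simply start counting.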